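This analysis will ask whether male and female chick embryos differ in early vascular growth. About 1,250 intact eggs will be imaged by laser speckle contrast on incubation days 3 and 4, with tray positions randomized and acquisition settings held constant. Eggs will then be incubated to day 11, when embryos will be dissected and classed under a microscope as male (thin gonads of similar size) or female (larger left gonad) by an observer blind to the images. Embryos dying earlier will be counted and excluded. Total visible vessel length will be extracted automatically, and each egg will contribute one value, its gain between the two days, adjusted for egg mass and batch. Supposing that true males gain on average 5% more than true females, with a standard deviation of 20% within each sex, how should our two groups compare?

The group classed as male should show a mean gain about 5% greater than the group classed as female. That difference should be statistically clear, although individual eggs will overlap heavily.

If roughly 1,100 embryos survive, split about evenly between the sexes, the standard error of the difference will be about 1.2 percentage points. The expected effect is therefore about four standard errors, giving power above 95% in a two-sided test at the 0.05 level. A typical 95% confidence interval would run from roughly 2.6% to 7.4%.

Our groups should closely match true sex. By day 11, the female's right gonad is regressing and her left is visibly enlarged, so the anatomical distinction is dependable. Even if 3% of each sex were mislabelled, the expected difference would shrink only to about 4.7%. Blind scoring, randomized tray positions and automatic measurement leave little room for a systematic difference in how the groups are treated, and using one value per egg avoids counting repeated images as independent observations.

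We will report the adjusted difference and its interval for embryos surviving to day 11, alongside the number excluded. Because the effect is only a quarter of a standard deviation, the best threshold on vessel gain would sex about 55% of eggs correctly. A positive result will thus be read as a modest average difference in early vascular growth, with little predictive value for any single egg.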